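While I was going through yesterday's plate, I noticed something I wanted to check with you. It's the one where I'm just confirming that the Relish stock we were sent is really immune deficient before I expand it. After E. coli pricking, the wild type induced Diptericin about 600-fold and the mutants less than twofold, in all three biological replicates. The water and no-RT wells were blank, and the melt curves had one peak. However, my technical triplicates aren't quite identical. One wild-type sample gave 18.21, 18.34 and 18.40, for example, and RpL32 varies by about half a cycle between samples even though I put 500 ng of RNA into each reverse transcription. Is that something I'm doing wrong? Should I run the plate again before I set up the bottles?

You're doing nothing wrong, so go ahead and set up the bottles. A 600-fold induction against less than twofold, in three biological replicates with clean controls, is just what a Relish mutant should give.

Your triplicates span 0.19 cycles, which is good pipetting, and anything within about 0.3 is fine. Half a cycle in RpL32 is also normal, because RNA measurements and reverse transcription efficiency vary a little between tubes, and that is what normalising corrects. Even uncorrected, it would amount to about 1.4-fold, against a difference of at least 300-fold.

Keep the mutants on fresh food and uncrowded as you expand them, since they cope poorly with contaminated bottles.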